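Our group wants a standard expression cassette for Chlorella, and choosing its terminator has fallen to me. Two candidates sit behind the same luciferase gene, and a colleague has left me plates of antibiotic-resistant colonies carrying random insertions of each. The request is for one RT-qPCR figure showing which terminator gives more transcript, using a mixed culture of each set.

A mixture might be mostly cells that express nothing, leaving me comparing background with background. Before mixing, I should read reporter activity in, say, 160 colonies per terminator. Should only a handful light up, RNA will come from the leading five on each side. My figure must then say "top expressers" and show the percentage positive too, especially as terminators can change that percentage. The warning comes from Chlamydomonas, where support is slight and inconsistent across labs. To check it here, I'll also compare unscreened mixtures with the parent in both assays.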